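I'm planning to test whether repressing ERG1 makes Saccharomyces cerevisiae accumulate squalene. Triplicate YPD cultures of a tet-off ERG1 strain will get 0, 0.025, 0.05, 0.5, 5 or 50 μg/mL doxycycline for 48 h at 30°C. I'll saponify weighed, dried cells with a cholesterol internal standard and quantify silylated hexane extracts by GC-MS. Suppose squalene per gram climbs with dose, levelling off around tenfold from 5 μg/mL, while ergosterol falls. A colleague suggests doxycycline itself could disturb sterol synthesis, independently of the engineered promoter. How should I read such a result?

Your colleague's idea has a possible basis, since tetracyclines can inhibit mitochondrial translation and bind metals, and sterol synthesis needs oxygen and haem. To explain your result, though, doxycycline would have to restrict the pathway at squalene epoxidase enough to raise its substrate tenfold. It has little effect on yeast growth or gene expression at the usual tet-off doses, and trouble with the haem-dependent steps would tend to build up lanosterol or later sterols.

The dose response also argues against it. An off-target effect should become stronger between 5 and 50 μg/mL, where side effects are most plausible, whereas a plateau is what you expect once the promoter is fully repressed. Any direct contribution is probably small beside a tenfold change.

I would read the result as showing that ERG1 repression creates a bottleneck at squalene epoxidase, so squalene accumulates and ergosterol falls, with a near-maximal effect by 5 μg/mL. Because you saponify, the ergosterol figure includes both free and esterified pools. Running the parental strain with its native ERG1 promoter at 0 and 50 μg/mL would answer your colleague directly, and I expect its squalene to barely move.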